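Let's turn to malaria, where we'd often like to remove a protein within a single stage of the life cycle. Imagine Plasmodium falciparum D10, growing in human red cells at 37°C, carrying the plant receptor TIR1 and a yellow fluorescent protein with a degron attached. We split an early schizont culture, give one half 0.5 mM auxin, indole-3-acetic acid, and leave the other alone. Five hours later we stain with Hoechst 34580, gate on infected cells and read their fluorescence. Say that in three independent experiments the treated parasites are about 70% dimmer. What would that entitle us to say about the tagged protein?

Because we split one culture, both halves began at the same stage with the same amount of reporter, and gating on infected cells keeps empty red cells from diluting the signal. We might wonder whether 0.5 mM auxin simply makes the parasites sick. But yellow fluorescent protein is ordinarily long-lived, so a parasite that stopped making it would keep what it already had. For stalled synthesis alone to explain the gap, the untreated parasites would have to more than triple their fluorescence in five hours while the treated ones stood still. Otherwise we would need widespread lysis and leakage. Neither is likely from so brief an exposure to a dose routinely used with this degron in other eukaryotic cells, whereas rapid loss is just what we expect when TIR1 recruits the protein for ubiquitination.

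We can therefore say that auxin reproducibly lowers the tagged protein by about 70% within five hours, consistent with degron-directed degradation. We have a substantial, though partial, knockdown fast enough to act within one stage.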